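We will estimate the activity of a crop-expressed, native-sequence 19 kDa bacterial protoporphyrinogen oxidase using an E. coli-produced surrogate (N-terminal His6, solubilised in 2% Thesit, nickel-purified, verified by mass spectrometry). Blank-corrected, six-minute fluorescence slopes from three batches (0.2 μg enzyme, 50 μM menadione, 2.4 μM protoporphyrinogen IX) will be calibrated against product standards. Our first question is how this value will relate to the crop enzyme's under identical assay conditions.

Your readout responds to fluorescent protoporphyrin IX, whatever oxidised the substrate. With no active enzyme, you would still see a slow rise from air, light and possibly menadione. A blank containing the same substrate, menadione and detergent removes that, leaving a slope near zero. E. coli's own menadione-using oxidase, HemG, could escape this correction, but after overexpression and nickel purification it should be a trace component of your 0.2 μg. It would have to be far more active than your enzyme to matter.

I also considered whether the His6 tag or the purification could lower activity. The size and electron acceptor suggest a HemG-type, flavodoxin-like enzyme, and mass spectrometry confirms identity without establishing folding or FMN occupancy. However, in this fold the N-terminus lies at the opposite end of the first strand from the flavin-binding loop, so a short extension is unlikely to obstruct catalysis. Thesit is a mild detergent, and E. coli is a suitable host for folding a bacterial flavoprotein and supplying its cofactor. Nothing here points to a substantial loss.

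Finally, substrate depletion could hide activity. You have roughly 10 pmol of enzyme and, assuming a 100–200 μl reaction, only about 25–50 substrate molecules per enzyme. A few turnovers per minute would bend a six-minute trace, so use the early linear portion if you see curvature. This would affect equally active enzymes equally, and so would not bias the comparison.

I would expect your value to be a reasonable estimate of the crop enzyme's specific activity, agreeing within ordinary preparation-to-preparation variation for equal amounts of enzyme under identical conditions. Report it as activity at 2.4 μM protoporphyrinogen IX and 50 μM menadione, since those concentrations may not be saturating.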